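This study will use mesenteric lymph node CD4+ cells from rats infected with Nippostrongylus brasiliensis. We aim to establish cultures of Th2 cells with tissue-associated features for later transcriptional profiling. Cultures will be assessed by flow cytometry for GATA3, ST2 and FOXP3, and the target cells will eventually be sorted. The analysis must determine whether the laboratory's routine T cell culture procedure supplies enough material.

The primary comparison will be culture with and without anti-CD3/CD28. In C57BL/6 mice primed by Heligmosomoides polygyrus, IL-2 plus IL-33 suffices to generate ST2+ Th2 cells, whereas antibody-driven polarization reduces their proportion and number despite IL-33. Whether rats share this response needs testing.

Cells from each of at least three rats will be divided among IL-2 alone, IL-2 plus IL-33, and both cytokines with our routine stimulation. Starting conditions, borrowed from mice, will be 0.5 million cells/mL, 100 U/mL human IL-2 and 25 ng/mL IL-33. Every well will have its medium and cytokines replenished.

The endpoints will be the day-five frequency and absolute number of live GATA3+ST2+FOXP3− cells, compared within each animal. GATA3 alone would also count unwanted ST2-negative cells.

If no arm exceeds IL-2 alone, we will first verify priming, IL-33 activity and ST2 staining. Otherwise, a decrease with stimulation will be reported as inhibition, with no mechanism assigned. We will drop stimulation if it reduces number, or reduces frequency enough to compromise sort purity, and retain it if neither endpoint declines.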